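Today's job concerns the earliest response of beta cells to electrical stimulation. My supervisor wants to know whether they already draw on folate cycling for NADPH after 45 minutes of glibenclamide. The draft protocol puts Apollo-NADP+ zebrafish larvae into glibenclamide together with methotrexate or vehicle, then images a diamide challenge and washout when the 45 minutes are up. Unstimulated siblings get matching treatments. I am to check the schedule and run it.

Does adding the drugs together matter here? It would with eight hours of stress, because prolonged methotrexate can erase the recovery deficit, possibly by stopping NAD kinase from expanding the NADP+ pool. I would then hold it back until the last hour. But this entire treatment lasts 45 minutes, so the exposure is already brief, and the early response is what we want to know about. I will add both together as drafted, compare plateau and half-time with vehicle, and state my conclusion for that time point.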